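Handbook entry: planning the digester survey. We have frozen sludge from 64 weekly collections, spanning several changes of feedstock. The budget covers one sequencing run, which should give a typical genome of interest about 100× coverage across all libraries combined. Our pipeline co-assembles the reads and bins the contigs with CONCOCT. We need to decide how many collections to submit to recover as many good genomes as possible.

1. Choose library number and binner together. Submitting everything leaves about 1.6× per library. CONCOCT fits Gaussian clusters after adding pseudocounts and taking logarithms, so near zero coverage, noise and pseudocounts distort its profiles.
2. For CONCOCT, start with 10–16 collections from contrasting feedstocks. That gives roughly 6–10× each, although transient organisms may be missed.
3. Map every library separately, because merging coverage erases the contrasts that distinguish genomes.
4. If all 64 weeks matter, give MetaGen raw read counts for contigs over 1 kb. Its multinomial mixture models sampling noise directly and benefits from extra samples. Genomes that rise and fall proportionally remain hard to separate.
5. Before ordering, simulate a similar community at 100× split among 5, 10, 20, 40 and 80 libraries, and compare your binner's precision, recall and adjusted Rand index. This advice rests on simulations with older tools, and experience elsewhere is mixed.
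6. Check real bins with single-copy genes and available references, since tidy clusters can still be incomplete or contaminated.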